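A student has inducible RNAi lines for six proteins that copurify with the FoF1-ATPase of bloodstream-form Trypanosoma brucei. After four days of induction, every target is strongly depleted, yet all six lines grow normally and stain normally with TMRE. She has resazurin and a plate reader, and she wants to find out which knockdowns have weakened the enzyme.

**Do these results clear the six proteins?**

No. Spare ATPase capacity can hide even a large loss.

**Which inhibitor should she titrate?**

She should use carboxyatractyloside, which blocks the ADP/ATP carrier supplying the enzyme. Expect strong knockdowns to become roughly tenfold or more sensitive. Oligomycin, the direct inhibitor, shifts only about twofold, so milder defects can vanish into noise.

**How should she score the lines?**

She should calculate EC50(uninduced)/EC50(induced), compare it with parental scatter, and confirm hits on blue native immunoblots. Evidence is limited, so she should first pilot both drugs on a known subunit knockdown.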